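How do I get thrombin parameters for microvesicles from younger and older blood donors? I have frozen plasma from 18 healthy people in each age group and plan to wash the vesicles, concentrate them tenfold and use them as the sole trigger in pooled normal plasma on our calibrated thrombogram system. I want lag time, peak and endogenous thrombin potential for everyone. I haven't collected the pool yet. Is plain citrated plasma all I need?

You also need an antibody that blocks tissue factor pathway inhibitor (TFPI). Healthy donors' vesicles are a weak trigger, and the TFPI in your pool damps them. Most curves will not get back to baseline in 90 minutes, which leaves you with no endogenous thrombin potential and an overestimated peak. Lag times past about 20 minutes also repeat poorly. If you drop those donors, you bias the age comparison.

Set it up this way:

1. Collect the pool without corn trypsin inhibitor (CTI), using tubes that cause little contact activation. Monovette 0.106 M citrate tubes are one workable option.
2. Preincubate the pool with inhibitory anti-human TFPI antibody. One directed at the C-terminus works at 100 µg/mL for 15 minutes at 37°C. The antibody goes into the plasma before the vesicles do.
3. Leave out phospholipid reagent, which shrinks or erases group differences.
4. Put 70 µL treated plasma, 10 µL of your concentrated vesicles and 20 µL Tris-buffered saline with 0.5% albumin in each sample well. Use the same treated plasma for the calibrators.
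5. Warm for 10 minutes at 37°C, start with calcium and fluorogenic substrate, and read for 90 minutes.

Don't choose between the first two steps. Omitting CTI alone leaves curves unfinished, and so does blocking TFPI with CTI still there. Together they give complete curves, shorter lags and close duplicates.

Performance with other pools and antibodies isn't established, so check yours by running a vesicle-free well of treated plasma beside your weakest sample. You want the blank to stay flat and the sample curve to finish. Once you see both, run all 36 donors under those conditions.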